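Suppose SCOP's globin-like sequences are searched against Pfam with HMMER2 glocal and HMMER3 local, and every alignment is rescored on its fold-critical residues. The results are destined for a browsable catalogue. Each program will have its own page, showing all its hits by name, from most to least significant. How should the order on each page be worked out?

Each rescored E-value derives from one program's alignment. In SCOP searches of Pfam, wrong hits look more significant under HMMER3 local than HMMER2 glocal, so judging one program's values against the other's requires separately calibrated cutoffs.

Here, however, a hit's position equals one plus the number of hits on its own page with smaller values. Every term in that expression comes from the same program, and no cutoff enters it. It follows that the difference between programs cannot move any entry. Sort each page by ascending fold-critical E-value.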